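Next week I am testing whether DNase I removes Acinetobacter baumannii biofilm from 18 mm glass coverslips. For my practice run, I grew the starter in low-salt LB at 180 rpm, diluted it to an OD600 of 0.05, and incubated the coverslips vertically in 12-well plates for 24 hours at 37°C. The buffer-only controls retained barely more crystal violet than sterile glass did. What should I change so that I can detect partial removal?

Grow the starter with the shaker off. Its growth conditions still influence the cells after dilution, and a static starter should give you much heavier 24-hour biofilm from the same OD. Let a freshly inoculated broth sit at 37°C for about a day, mix only when harvesting, and go directly to OD600 0.05 without a shaken subculture. Since the exact gain is hard to predict, first compare buffer controls from three independent static starters and three equally old shaken ones. Then seed the DNase and control wells from the same static cultures.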